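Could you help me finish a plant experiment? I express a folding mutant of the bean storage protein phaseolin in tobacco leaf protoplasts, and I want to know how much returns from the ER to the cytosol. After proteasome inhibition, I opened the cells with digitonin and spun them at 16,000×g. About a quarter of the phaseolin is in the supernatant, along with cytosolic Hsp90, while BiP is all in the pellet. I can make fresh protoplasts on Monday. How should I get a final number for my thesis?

Calling that quarter cytosolic would count protein that may never have crossed a membrane. Transport vesicles stay suspended at 16,000×g, and BiP can miss them because it largely remains in the ER. Your number is an upper bound on the free phaseolin extracted. Enclosed cargo could explain a little of it or all of it, so do this on Monday.

1. Permeabilize for 10 minutes on ice in buffer that is isotonic for protoplasts. The mammalian starting point of 0.01% digitonin needs retitrating, so find a dose that releases Hsp90 without BiP.
2. Spin at 16,000×g for 10 minutes at 4°C. Keep the pellet and some supernatant.
3. Spin the remainder at 100,000×g for 30 minutes at 4°C, and keep both fractions. This is the most important change.
4. Blot everything for phaseolin, Hsp90, BiP, PDI and a plant protein that cycles between ER and Golgi, such as a p24 protein. Of the markers, only Hsp90 should remain in the final supernatant.
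5. Digest portions of both supernatants with trypsin, starting at 0.3 mg/ml for one hour at 4°C, with and without Triton X-100. Free protein disappears either way, whereas enclosed protein needs detergent. Folded phaseolin resists proteases, so if yours survives both treatments, use detergent-free immunodepletion alongside an irrelevant antibody.
6. Correct for cell equivalents and divide the final supernatant signal by the sum of that supernatant and both pellets.

This ratio excludes cytosolic aggregates and protein stuck to membrane surfaces, which you can examine by protease protection and flotation of the pellets. It describes accumulation under proteasome inhibition, so do not present it as normal flux. Finally, look for signal peptide cleavage or glycan addition and removal before saying that the protein returned, since some may never have entered the ER.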